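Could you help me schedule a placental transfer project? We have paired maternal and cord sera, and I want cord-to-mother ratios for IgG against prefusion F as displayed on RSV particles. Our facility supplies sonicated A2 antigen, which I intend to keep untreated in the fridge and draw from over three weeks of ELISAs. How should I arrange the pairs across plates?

First replace that antigen with a cold, unsonicated harvest, fixed while fresh. Your untreated stock would lose almost all its prefusion F within days, so you would mostly measure transfer of antibodies that bind refolded F.

Time the harvest for high prefusion-specific AM22 binding relative to motavizumab, which measures total F. Titrate formaldehyde around 0.05% for 12–24 hours at room temperature, choosing the middle of the range that preserves both signals, since supporting evidence is thin. Dialyze into high salt, store at −80 °C, and verify inactivation. Then run each pair together, rechecking both controls throughout.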